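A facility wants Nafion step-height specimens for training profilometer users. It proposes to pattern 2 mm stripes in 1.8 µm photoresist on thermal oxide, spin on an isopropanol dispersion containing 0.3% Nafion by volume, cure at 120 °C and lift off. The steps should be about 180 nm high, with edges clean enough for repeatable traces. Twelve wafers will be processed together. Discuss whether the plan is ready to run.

Model answer: The plan relies on a fixed relief to divide a layer whose depth collapses during processing. In such cases, comparing the relief with the final layer can mislead. Division probably occurs while the material is fluid, and relief that is still immersed at that stage may end up under an unbroken film.

A 180 nm film at this concentration represents 60 µm of dispersion. The resist is thus ten times the dry thickness but about a thirtieth of the wet one. The stripes might have to tear free, leaving frayed or lifted edges, and trainees would blame the variable traces on their technique. Failure is unproven, but twelve wafers should not yet be committed.

The better starting point, supported by limited practical experience, is 15–20 µm of resist, about a hundred times the dry Nafion, so that each stripe is isolated as the solvent leaves. On a coupon, spin at 750–1000 rpm for 3–10 seconds, cure for 20 minutes, and establish a soak that removes the baked resist. Profile the stripes for rims and height, since deep wells may retain extra liquid. Adjust dilution or speed to reach 180 nm, and then run the batch with the thick resist.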